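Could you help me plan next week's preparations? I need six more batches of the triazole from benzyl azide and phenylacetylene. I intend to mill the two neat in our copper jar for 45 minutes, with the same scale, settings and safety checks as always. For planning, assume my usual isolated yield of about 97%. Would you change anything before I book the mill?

I would keep your procedure. The time to reconsider is when a short, additive-free run over copper metal gives little product. Bulky tetraphenylethene partners on mesh behave that way: sodium ascorbate roughly triples their three-hour yield, and eight hours with it more than doubles that.

At 97%, though, you have almost nothing left to gain. Ascorbate would be one more thing to remove, and longer milling would only occupy the instrument. Book six 45-minute runs without additives, and work them up as you normally do.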